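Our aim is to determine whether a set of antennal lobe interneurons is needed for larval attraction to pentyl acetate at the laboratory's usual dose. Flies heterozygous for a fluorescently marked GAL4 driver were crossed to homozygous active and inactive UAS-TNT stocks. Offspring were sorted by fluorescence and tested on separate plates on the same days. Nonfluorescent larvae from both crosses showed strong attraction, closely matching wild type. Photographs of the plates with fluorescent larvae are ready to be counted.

We should keep the usual dose and analyze the plates as collected. A different concentration is called for when larvae carrying active TNT without a driver are poorly attracted, because that strain deficit can pass for an effect of silencing. The nonfluorescent offspring of the active cross are exactly those larvae, and they responded normally under the test conditions. No dose pilot or repeat experiment is needed on that account.

Each photograph will yield one index, calculated as the odor count minus the solvent count, divided by their sum. The indices will enter a two-way ANOVA with driver presence and TNT form as factors. Post-hoc tests will compare fluorescent active-TNT larvae with fluorescent inactive-TNT larvae and with their own nonfluorescent siblings. We will report the interaction and its confidence interval. Because the two driverless groups match, this should be close to the simple difference between active and inactive TNT under the driver.

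If attraction is lower in both comparisons, we will conclude that normal attraction to this dose of pentyl acetate requires the labeled neurons.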